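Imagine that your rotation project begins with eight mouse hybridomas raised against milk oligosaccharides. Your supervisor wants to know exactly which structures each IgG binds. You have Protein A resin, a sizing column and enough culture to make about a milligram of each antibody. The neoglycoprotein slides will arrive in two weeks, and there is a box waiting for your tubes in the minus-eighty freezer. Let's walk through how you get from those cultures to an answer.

You might freeze everything in PBS and check it later on the sizing column. The trouble is that freezing can make an antibody stick to spots it previously ignored. The pattern looks specific, and the chromatogram can look perfect. So if you remember one thing today, let it be that a stabilizer goes in before the tube goes into the freezer.

Start at purification. Acid causes false binding too, so keep elution brief, neutralize promptly and run preparative size exclusion if you can. Treat a ninth antibody, one with a known protein target, identically. Next, read your concentrations and put a little of everything in the refrigerator as a reference to profile early.

Now take 400 microliters of antibody and add 100 of one molar trehalose. That gives 0.2 molar, with your antibody at four fifths of its starting concentration. Or take 450 microliters and add 50 of ten percent BSA, leaving it at nine tenths. Which should you pick? BSA is fine when your array buffer already contains it, but it interferes with absorbance, sizing and labeling. Trehalose doesn't, though it might conceivably compete with a glucose binder. If you suspect that, try both. Snap-freeze 20 microliter portions, keep them at minus eighty and thaw each just once, in water.

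When you scan, look first at the spots that betray damage. Dinitrophenylated BSA and a Kdo trisaccharide can reveal freezing injury, while highly charged glycosaminoglycans can reveal acid injury. On unfamiliar slides, deliberately mistreat some control antibody and see what lights up compared with fresh.

Then ask whether related sugars support each hit. Be skeptical if it follows charge, requires one linker or shows up in your ninth antibody. Shelve clones that bind only the telltale spots, knowing you might lose a real one. If one matters, repurify it by size or make it afresh, and confirm your hits with another assay.

Finally, the evidence here is narrow and doesn't establish what months of storage do, so keep checking against those early reference profiles.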